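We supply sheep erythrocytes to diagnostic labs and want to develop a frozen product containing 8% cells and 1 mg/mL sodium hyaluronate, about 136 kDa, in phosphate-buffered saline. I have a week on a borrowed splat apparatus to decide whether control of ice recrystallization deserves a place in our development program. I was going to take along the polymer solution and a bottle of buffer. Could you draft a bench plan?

Pack washed erythrocytes and a known inhibitor too. With only those two bottles, you would come home thinking hyaluronate does nothing to ice. In your formulation, polymer and cells together yield grains about 60% of the usual size, although neither makes an evident difference separately.

First, set out two 5 mL tubes of buffer and two of hyaluronate solution. Add 400 μL of cells to one tube of each kind. Repeat this independently at least three times.

Next, check the known inhibitor with and without cells. It must work in both before any negative can be trusted.

For every tube, drop 6 μL from about 1.5 m onto a slide chilled to −78 °C. After 20 minutes at −8 °C, take the mean size of the ten largest grains per field.

Your decision rests mainly on hyaluronate with cells versus buffer with cells. The other pair shows whether the activity depends on cells, though not why it does. If the reduction appears chiefly in the suspensions, keep recrystallization in the program, include erythrocytes in future ice assays, and measure post-thaw recovery separately.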